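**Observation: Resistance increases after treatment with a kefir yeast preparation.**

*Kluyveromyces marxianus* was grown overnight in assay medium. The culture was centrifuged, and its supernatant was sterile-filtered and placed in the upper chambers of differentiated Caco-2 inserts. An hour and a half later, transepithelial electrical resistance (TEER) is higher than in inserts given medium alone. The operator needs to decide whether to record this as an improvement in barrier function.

**Assessment:** The increase can be interpreted normally. Early rises are suspect when living yeast share the chamber with the monolayer. Under those conditions, TEER tends to go up for about six hours regardless of species, possibly because the organisms settle and multiply, and it can do so while junctions deteriorate. Dye flux must then serve as the main readout. This preparation was centrifuged and sterile-filtered, so no yeast reached the inserts and TEER remains suitable.

**Procedure:**

1. Confirm that every monolayer met your acceptance value before treatment.
2. Check the pH of the supernatant. Yeast can acidify their medium, so match it to the control and repeat the treatment if the two differed.
3. Use equal volumes at the same temperature in replicate treated and control inserts. Cooling alone increases resistance.
4. Take one reading immediately after addition and another about 90 minutes later, placing the electrodes consistently.
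5. Subtract the resistance of a blank insert in the corresponding liquid. Multiply by the membrane area to obtain Ω·cm².
6. For each insert, calculate 100 × (TEER at 90 minutes) / (TEER immediately after addition).
7. Compare these percentages between supernatant and medium controls, and repeat with independently prepared supernatant.

**Interpretation:** If treated inserts consistently gain more than controls, record that the supernatant tightened the barrier to ions over this interval. If both groups gain equally, handling or the medium change is the likelier explanation. If the difference disappears after pH matching, do not attribute it to a specific secreted factor.

**Scope:** The finding applies to the cell-free preparation. It does not identify the active substance or predict how the monolayer would respond to contact with the living organism. Staining for ZO-1 or blotting for occludin can add information about the junctions, but the resistance result can be reported as it stands.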